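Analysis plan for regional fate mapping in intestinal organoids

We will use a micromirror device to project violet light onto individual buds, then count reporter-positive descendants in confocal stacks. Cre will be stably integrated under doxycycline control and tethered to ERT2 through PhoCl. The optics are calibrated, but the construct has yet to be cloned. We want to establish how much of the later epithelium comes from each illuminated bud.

**Construct.** We will use Cre-PhoCl-ERT2-linker-ERT2, with full-length Cre, an unblocked N-terminus and a flexible glycine-serine linker of about seven residues. This choice matters most. Caging both ends seems tighter but can give photoconversion without recombination, while a lone ERT2 leaks heavily. Tandem anchors improve retention and leave together after one cleavage. We will deliver the construct by transposon, or verify both repeats if lentivirus is substituted.

**Populations.** Cells will be sorted into low and high expressers by induced green fluorescence. The reporter will be introduced afterwards, so that this induction cannot switch it.

**Induction.** We will titrate a 24-hour doxycycline pulse around 50 nM and wash it out. Stronger expression increases dark recombination, which could be mistaken for descent from the target bud.

**Illumination.** Exposure will begin promptly, since the protein lasts only about a day. Initial settings will be 405 nm and 0.5 mW/mm², in three 30-second pulses four hours apart. We will adjust these using red conversion, imaged immediately because it fades within minutes. Two-photon light at 805-820 nm is not a suitable substitute.

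**Endpoint.** We will count the recombined fraction after five to six days, because next-day counts can understate leak. The groups will be untreated (U), light-only, doxycycline-only (D) and doubly treated (B).

**Decision rule.** Mapping will use the condition with the greatest (B − U)/(D − U) that provides enough labelled cells. Each bud's labelled contribution will be reported beside the dark background.

**Verification.** Only reporter switching will count as success. If it is absent, we will test the reporter with constitutive Cre. We will also blot nuclear and cytoplasmic fractions for Cre. Intact nuclear fusion near 137 kDa will indicate leak, and a smaller nuclear band after light will indicate release.

**Limits.** Support for this design is limited, so we will repeat the calibration for each reporter and tissue.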